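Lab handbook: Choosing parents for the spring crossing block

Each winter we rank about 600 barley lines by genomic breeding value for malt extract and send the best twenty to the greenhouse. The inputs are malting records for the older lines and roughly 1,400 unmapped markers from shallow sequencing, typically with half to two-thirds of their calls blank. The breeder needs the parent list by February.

A list built on marker means because imputation recovered hidden calls badly may name the wrong parents.

1. Impute all lines together by iterative random forest regression, without phenotypes, because means blur relationships.
2. Continue even if median recovery R² is near zero. Heavy missingness makes recovery worst, yet usually gives imputation its biggest advantage, possibly because weak signals accumulate across markers.
3. Cross-validate malt extract predictions from forest-filled and mean-filled data on the same repeated folds, since improvement is not guaranteed.
4. Rank parents with the better predictor, because selection depends on trait accuracy.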